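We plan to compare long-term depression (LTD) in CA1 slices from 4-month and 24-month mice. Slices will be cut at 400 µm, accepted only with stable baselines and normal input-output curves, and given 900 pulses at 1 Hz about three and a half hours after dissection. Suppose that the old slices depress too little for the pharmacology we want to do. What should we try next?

Most people would blame cutting damage, but the acceptance criteria already exclude grossly unhealthy slices. Notice instead that old tissue gets a single test, on a timetable it shares with young tissue. Whenever a response takes time to develop, an early test gives the slow and the incapable the same score. Microbiologists meet this when typing Campylobacter fetus from cattle: some isolates leave a hydrogen sulfide test strip white on day three, yet blacken it by day five.

The old slices may be the late isolates here, in which case we would underestimate their LTD and might adopt a stronger protocol that they never needed.

In rat CA1, the ability to express 1 Hz LTD builds for hours after slicing, and more slowly with age. An aged slice shows half the adult depression or less at four hours, but nearly as much at six. For mice this is only a suspicion, so test it before changing the stimulus. Hold fresh slices at 28–30°C in carbogenated solution, and start the same train 5–7 hours after dissection, balancing times across ages. Add some earlier and later slices, and plot LTD against time for each age. Do the pharmacology where both curves have flattened.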